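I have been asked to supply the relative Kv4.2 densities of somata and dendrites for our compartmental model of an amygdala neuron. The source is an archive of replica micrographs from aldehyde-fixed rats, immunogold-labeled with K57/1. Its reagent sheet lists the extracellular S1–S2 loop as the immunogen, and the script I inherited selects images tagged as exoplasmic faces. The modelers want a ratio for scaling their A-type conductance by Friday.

That filter could give me a ratio of two backgrounds. In fixed rodent amygdala, K57/1 labels the protoplasmic face despite its extracellular immunogen. I will first restore the excluded images and calculate gold per area separately for each face. Support for this reversal is only qualitative, so I also want agreement with a C-terminal antibody and loss of label in identically prepared knockout tissue. If those checks hold, I will subtract background from the protoplasmic densities and divide the dendritic value by the somatic one. Only that ratio should go to the modelers.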